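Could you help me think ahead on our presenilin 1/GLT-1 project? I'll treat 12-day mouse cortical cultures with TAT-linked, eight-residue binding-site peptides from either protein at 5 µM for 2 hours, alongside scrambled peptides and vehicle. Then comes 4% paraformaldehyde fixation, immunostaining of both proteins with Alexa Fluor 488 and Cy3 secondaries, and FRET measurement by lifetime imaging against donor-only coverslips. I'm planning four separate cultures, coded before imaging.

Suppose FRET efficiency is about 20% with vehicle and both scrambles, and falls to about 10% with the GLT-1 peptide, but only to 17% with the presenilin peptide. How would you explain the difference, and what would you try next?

The final number depends first on how much peptide reaches its target. From the medium, each peptide can stick to plastic, aggregate, be degraded or remain in endosomes. Any that escapes must reach the binding surface, which is harder if that lies within the membrane. Different eight-residue cargoes could easily differ severalfold in available concentration or affinity, enough to explain this gap. Their targets also differ: the GLT-1 peptide should occupy presenilin, whereas the presenilin peptide must occupy GLT-1, including any astrocytic or unpartnered pool.

Cationic peptides can injure neurons, redistributing proteins or causing cells to wash away. However, halving FRET would probably require substantial injury, which is unlikely after two hours at 5 µM. The scrambles share charge and composition yet match vehicle, leaving only sequence-specific toxicity as a remote explanation.

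Fixation then captures the remaining complexes, and antibodies report their proximity. Lifetime is largely independent of donor abundance, but unpaired donors dilute the average, and lost acceptor staining lowers FRET. Masking would have to remove roughly half the relevant acceptor labelling, which is unlikely unless the antibody epitope overlaps the peptide or its docking site. Comparing Cy3 intensities in the existing images would help check this.

The likeliest explanation is therefore that the GLT-1 peptide disrupts the association more effectively at this dose, through better delivery, stability or affinity. The presenilin peptide's three-point fall suggests weak inhibition if consistent across cultures, and does not show that its parent site is unimportant. Next, titrate both peptides and their scrambles over roughly 1–20 µM, monitoring membrane integrity at the higher doses, and compare uptake using labelled versions. If the presenilin peptide approaches 10% at higher doses, it is simply less potent. If it plateaus despite good uptake, try a longer or helix-stabilised version. Confirm the disruption by co-immunoprecipitation.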